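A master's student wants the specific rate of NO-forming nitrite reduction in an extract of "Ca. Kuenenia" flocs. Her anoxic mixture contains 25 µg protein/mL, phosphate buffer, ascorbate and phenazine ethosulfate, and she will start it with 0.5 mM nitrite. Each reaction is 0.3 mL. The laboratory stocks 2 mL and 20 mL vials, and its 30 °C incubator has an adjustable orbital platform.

Question 1: Which vial should she choose?

She should take the 20 mL vial, because more headspace increases activity, probably by removing inhibitory NO.

Question 2: Would running the platform help further?

Probably not. Despite speeding gas exchange, shaking has been seen to decrease activity. She should leave the vials motionless and follow nitrite for two to four hours, since diffusion should clear such shallow liquid.

Question 3: What would justify shaking?

The evidence against it is modest, so she could switch if shaken replicates beat stationary ones after subtracting matching enzyme-free blanks.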